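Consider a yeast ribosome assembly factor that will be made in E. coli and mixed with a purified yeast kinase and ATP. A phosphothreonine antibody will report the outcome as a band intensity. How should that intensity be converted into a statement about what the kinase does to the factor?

Within the blot's linear range, intensity is S = P + B + K: pre-existing phosphate, antibody background and the kinase's contribution.

P cannot be assumed zero. E. coli can phosphorylate a eukaryotic protein lacking a kinase domain, though only AtUBP1b supports this. Nor does lambda phosphatase guarantee a blank, since visually it removes just part of that protein's signal.

An equally loaded no-kinase sample from the same preparation gives S₀ = P + B. Hence K = S − S₀. Run both lanes together, and credit the kinase only with that excess.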